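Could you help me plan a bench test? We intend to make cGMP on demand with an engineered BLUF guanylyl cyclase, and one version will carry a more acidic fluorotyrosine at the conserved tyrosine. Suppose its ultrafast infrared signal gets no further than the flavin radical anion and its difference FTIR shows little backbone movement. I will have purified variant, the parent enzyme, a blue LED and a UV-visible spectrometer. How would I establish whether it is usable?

Measure turnover with the LED on throughout, and again in darkness. In vitro, the adenylyl cyclase OaPAC can give spectra like these while retaining near-wild-type efficiency in continuous light. The reason is unsettled, and your enzyme may differ, but the spectra cannot justify rejecting it.

Start with 1 μM enzyme and saturating GTP. Couple pyrophosphate release to NADH oxidation and follow the decline at 340 nm. Run the variant, its parent and an enzyme-free mixture under both lighting conditions, calibrating with known pyrophosphate.

If there is activity, vary GTP and report kcat and KM separately, since a lower KM can mask slower turnover in their ratio. Give the absolute dark rate too.

You can also compare flavin spectra in darkness and after about 20 s of 455 nm light at 500 μW. A slight red shift might signal function, but that link is thinly supported and needs checking against your rates.

Take the variant forward if illumination increases turnover and your application can tolerate the cGMP it makes in darkness.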